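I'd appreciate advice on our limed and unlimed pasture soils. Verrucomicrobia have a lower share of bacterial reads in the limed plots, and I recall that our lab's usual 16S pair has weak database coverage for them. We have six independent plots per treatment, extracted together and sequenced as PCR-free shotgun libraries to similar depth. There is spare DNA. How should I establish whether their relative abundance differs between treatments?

A hurried write-up blaming the 16S pair would attribute your result to a reagent that never touched these libraries. Primer coverage becomes a concern when mixed templates compete during amplification. Groups then gain or lose share according to how well they amplify against the community average, and even one with weak predicted coverage can end up inflated. That is when taxon-specific qPCR is needed to check the direction of the error.

Your libraries were PCR-free shotgun preparations, so that competition did not occur. There is no reason to score primer mismatches or spend the spare DNA testing them. Proceed with the standard analysis.

1. Quality-filter all libraries alike and classify them against one current database.
2. Divide Verrucomicrobia reads by classified bacterial reads for each plot.
3. Compare treatments with plots as the replicates, including any field blocks, and report the difference with a confidence interval.

State the usual dependence on extraction and reference genomes, and describe any decline as relative, since these proportions do not measure cells per gram.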